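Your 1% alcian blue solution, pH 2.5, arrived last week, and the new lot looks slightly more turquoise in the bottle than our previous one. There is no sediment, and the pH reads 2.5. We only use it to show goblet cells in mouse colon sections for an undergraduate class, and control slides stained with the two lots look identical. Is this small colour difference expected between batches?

Yes, a slight shift in shade between lots of alcian blue is normal, and from what you describe the new bottle is fine to use. It is a copper phthalocyanine dye whose colour naturally sits between blue and turquoise, and batches of the powder vary a little in dye content and additives. An older bottle can also look slightly different from a fresh one.

You have already done the check that matters, which is staining control sections with both lots. With identical staining, the correct pH and no sediment, there is no reason to change your staining time or do further testing before the class.

Keep it tightly capped, store it as the label directs, and note the lot number with your comparison. It is worth saving one of those control slides as a reference for the next lot.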